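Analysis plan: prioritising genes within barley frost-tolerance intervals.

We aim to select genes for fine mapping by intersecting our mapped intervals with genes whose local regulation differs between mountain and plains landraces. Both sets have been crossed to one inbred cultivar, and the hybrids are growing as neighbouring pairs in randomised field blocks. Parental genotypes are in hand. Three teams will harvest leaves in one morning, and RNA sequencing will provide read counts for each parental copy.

Teams will alternate mountain and plains plants, logging order, time and position. Alleles can respond unequally to changing conditions, so within ninety minutes order may shift more ratios than ancestry does, sending fine mapping after the wrong genes.

For each gene, we will fit log2(landrace count/cultivar count) = population + block + team + cubic order within team, with precision weights. We will report order effects alongside population effects and intersect only adjusted differences with the intervals. Any comparison collected one group after the other will be declared confounded and resampled.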